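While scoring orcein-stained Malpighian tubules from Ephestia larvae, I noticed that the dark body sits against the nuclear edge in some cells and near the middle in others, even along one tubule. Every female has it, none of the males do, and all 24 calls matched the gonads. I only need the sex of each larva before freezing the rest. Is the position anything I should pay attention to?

No, you can ignore the position. The W body can lie against the nuclear envelope or further in, and one at the top or bottom of a flattened nucleus will look central anyway. Presence or absence is what counts, and 24 matches out of 24 with the gonads shows that your scoring works.

Keep calling females from a distinct body recurring across several large, intact nuclei. Before calling a male, focus through a few dozen well-stained nuclei, since a body tucked against the edge is a little easier to miss. Then go ahead and freeze the rest.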